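Calling a signal specific means only that nothing else tested so far produces it. A new setting can contain something that does.

One water test counts brown or cloudy culture wells as Legionella pneumophila. Other bacteria can change the wells in the same way, so a tap colonized by one of them looks like a stubborn Legionella hot spot. Blanks and positive controls cannot reveal this. Species-specific PCR on the positive wells can.

The general need is to identify the positives by an unrelated method.

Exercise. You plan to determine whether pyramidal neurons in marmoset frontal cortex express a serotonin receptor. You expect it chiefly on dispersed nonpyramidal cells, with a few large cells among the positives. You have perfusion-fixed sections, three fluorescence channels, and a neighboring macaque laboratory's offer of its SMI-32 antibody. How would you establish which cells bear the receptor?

Solution. Adopting SMI-32 as the definition of a pyramidal cell would stake everything on one borrowed signal, and anything else producing it would be miscounted. The stain corresponds to the cloudy well, and pyramidal neurons to Legionella. In macaques, the other organism's equivalent is a minority of large multipolar neurons, probably interneurons, with SMI-32-positive dendrites. If marmosets have them too, an interneuron receptor could appear pyramidal despite spotless antibody controls. That is a suspicion in this species, and it needs testing.

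Until then, record double-labeled cells as being of undetermined type, avoiding even "putatively pyramidal." Where the water analyst uses one confirmatory test, you need two. First, trace the dendrites to their somata in confocal stacks and look for a pyramidal body with a dominant, pia-directed apical dendrite. Second, stain the same area for the receptor and neurogranin without altering the receptor protocol. True pyramidal expression should reappear, while multipolar shape with no overlap argues against it.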